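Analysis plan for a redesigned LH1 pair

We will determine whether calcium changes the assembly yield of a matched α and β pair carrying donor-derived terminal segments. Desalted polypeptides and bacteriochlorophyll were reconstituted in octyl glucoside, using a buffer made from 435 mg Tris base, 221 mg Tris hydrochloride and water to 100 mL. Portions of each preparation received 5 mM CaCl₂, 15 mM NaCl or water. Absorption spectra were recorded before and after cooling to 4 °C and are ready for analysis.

The spectra will be compared directly. Calcium can falsely appear essential when a fragile construct is tested at an ionic strength of roughly 0.06 M or more, where salt may suppress calcium-free assembly. Our buffer contains about 14 mM each of protonated Tris and chloride, so I = ½Σcz² is about 0.014 M. It is already as low as such a test calls for, and no repeat in another buffer is needed.

After baseline subtraction, we will express B820 before cooling and LH1 after cooling relative to free pigment. Within each preparation, we will divide the calcium value by the value for each control, then report the mean ratios and their spread. The calcium and NaCl portions share an ionic strength of about 0.03 M. The LH1 peak wavelength will be analysed as a separate outcome.

Assembly in the controls with a higher yield in calcium will be reported as enhancement. Similar yields will be reported as no detected effect. If the controls lack bands, we will state that calcium-free assembly was undetected under these conditions.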